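**Study guide: Windows that move**

When a fluorescent brain site vanishes from a young minipig's skull opening, it is tempting to conclude that expression has failed. However, the skull remodels while the brain grows little, and the site may simply lie under bone. Generally, keeping the same window doesn't guarantee viewing the same place.

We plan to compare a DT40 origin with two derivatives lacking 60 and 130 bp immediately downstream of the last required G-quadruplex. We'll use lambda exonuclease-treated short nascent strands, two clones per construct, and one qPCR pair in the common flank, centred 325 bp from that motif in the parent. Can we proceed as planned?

This design also anchors its window to something that shifts relative to the target. Successive readings then describe different places, and the difference is blamed on the target.

| Minipig | Origin |
|---|---|
| Skull opening | Shared amplicon |
| Labelled site | Nascent strand peak |
| Skull remodelling | Deletion |
| Apparent loss of expression | Apparent gain of activity |

The direction is particular to origins. Signal can rise about twofold when an amplicon moves less than 200 bp towards the motifs, even with kilobase-long strands. Readings at 325, 265 and 195 bp could therefore suggest that trimming improves the origin.

A surgeon can widen the opening, but here the window should be moved. Before proceeding, design pairs 60 and 130 bp further downstream for the respective derivatives, keeping every midpoint within about 20 bp of 325 bp. Calibrate each on its line's genomic DNA, and compare enrichment relative to an endogenous origin at that matched distance.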